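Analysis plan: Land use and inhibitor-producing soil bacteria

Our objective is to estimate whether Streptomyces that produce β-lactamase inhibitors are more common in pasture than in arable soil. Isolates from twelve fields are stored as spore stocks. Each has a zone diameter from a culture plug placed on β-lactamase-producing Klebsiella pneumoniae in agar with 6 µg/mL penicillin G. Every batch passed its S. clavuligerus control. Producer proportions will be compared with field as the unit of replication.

Isolates will be reassayed at 0, 6 and 60 µg/mL penicillin G before proportions are calculated. The existing dose can miss weak producers, which a strong control cannot reveal, so differences in output could masquerade as differences in prevalence.

Provided lawns remain confluent, each field's candidate proportion will be isolates with penicillin-dependent zones at either dose divided by isolates tested. Those clearing penicillin-free plates will be reported separately as unresolved. Because evidence for the higher dose is narrow, we will present estimates at each dose and label zoneless isolates "not detected."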